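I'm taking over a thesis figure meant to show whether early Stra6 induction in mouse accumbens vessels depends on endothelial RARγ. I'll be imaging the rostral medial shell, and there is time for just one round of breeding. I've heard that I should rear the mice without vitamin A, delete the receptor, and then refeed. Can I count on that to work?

Yes, for these vessels and this question I can. After a week's refeeding, controls recover Stra6 and knockouts have almost none. Staying on chow would give me only a moderate reduction and make RARγ look largely dispensable.

The essential thing is deleting while vitamin A is still withheld. That means none from embryonic day 14, tamoxifen at four weeks, 14,000 IU/kg at five and tissue at six. I'll plot each genotype's rise above its depleted littermates, title the figure as first-week induction, and commit my breeding round to this design.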